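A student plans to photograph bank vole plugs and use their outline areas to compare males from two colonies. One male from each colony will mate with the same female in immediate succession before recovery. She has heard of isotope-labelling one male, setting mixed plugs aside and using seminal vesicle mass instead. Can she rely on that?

What goes wrong without it?

Outlining one piece per male overcredits the first. Split mixed plugs contain both males' protein cervically and only the second's behind, and unbroken plugs can hide mixtures.

How dependable is it?

It is serviceable, though other approaches might do equally well. Labelling identifies the sampled protein's source, but neither it nor gland mass divides up a mixed plug.

What should she do?

She should label, omit mixed plugs from individual areas, and compare colonies by gland mass after confirming that it predicts single-mating plug size.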